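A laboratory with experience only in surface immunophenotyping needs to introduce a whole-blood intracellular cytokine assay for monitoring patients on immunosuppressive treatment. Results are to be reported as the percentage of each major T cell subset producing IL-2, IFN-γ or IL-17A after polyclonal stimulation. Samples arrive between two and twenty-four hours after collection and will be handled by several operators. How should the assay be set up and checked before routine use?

I would use a four-hour PMA/ionomycin assay and establish the acceptable sample age first, because that delay is likely to be your largest source of variation.

Collect into sodium heparin, since EDTA and citrate bind the calcium needed for activation. Draw at drug trough, record the time, and transport at room temperature. Mix 100 µL blood with 100 µL RPMI and incubate at 37°C with final concentrations of 25 ng/mL PMA, 1 µg/mL ionomycin and 10 µg/mL brefeldin A. Include a brefeldin-only control for each patient. Avoid washing beforehand, which removes drug.

Afterward, add 2 mM EDTA, lyse with ammonium chloride, wash, and stain with a fixable viability dye and CD45. Fix, permeabilize with a saponin-based kit, and stain CD3, CD4, CD8 and the cytokines for 30 minutes with titrated, fixation-tolerant clones. This recovers the CD4 that PMA internalizes. If resolution remains poor, report CD3+CD8-negative cells as such, since they include IL-17-producing γδ cells. Give IL-17A a bright fluorochrome and aim for 20,000 CD4 events, using more blood for lymphopenic patients.

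For validation, test blood from six to ten people, including treated patients, at 2, 8 and 24 hours. Set acceptance limits beforehand, such as 20% relative change. If late samples fail, shorten the cutoff or have collection sites stimulate and fix them. Assess triplicates and split samples between operators, aiming for CVs below about 10 to 15% within runs and 20 to 25% between operators. Establish background and a quantification limit, particularly for IL-17A, where 100 positive events already carry 10% counting error. Build provisional reference ranges from 30 to 40 healthy donors, working toward 120.

For routine use, keep single-use stimulant aliquots, a shared gating template and daily bead checks, and include a healthy control in each run to distinguish suppression from assay failure. Have operators pass a split-sample comparison before reporting, and interpret patients against their own baselines wherever possible.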